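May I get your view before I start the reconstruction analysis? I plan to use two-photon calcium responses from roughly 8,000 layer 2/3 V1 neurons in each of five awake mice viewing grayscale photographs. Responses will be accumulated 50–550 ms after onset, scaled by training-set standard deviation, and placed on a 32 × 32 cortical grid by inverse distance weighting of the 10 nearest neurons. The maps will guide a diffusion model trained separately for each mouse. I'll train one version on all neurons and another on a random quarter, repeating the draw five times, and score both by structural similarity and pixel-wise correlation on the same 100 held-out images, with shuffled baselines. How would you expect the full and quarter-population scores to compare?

My first expectation is that the full population wins, since four times as many neurons sample the visual field more densely and average out more noise.

What could undo that is the gridding. Neighbouring cells in mouse V1 often prefer different orientations, so might mixing ten of them wash out image identity and leave both versions at chance? That would require the useful signal to lie almost entirely in differences between neighbours. But neighbours share roughly the same retinotopic position, so their weighted average still reports where the image drives activity, and coarse layout is much of what your metrics reward. You also have about eight neurons per grid point, so pooling ten is quite local. With a quarter of the cells, the ten nearest span roughly twice the radius, making those maps blurrier, which favours the full set.

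So I expect the full population to score higher on both measures, with the quarter still above shuffled and probably keeping well over a quarter of the gain above that baseline.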